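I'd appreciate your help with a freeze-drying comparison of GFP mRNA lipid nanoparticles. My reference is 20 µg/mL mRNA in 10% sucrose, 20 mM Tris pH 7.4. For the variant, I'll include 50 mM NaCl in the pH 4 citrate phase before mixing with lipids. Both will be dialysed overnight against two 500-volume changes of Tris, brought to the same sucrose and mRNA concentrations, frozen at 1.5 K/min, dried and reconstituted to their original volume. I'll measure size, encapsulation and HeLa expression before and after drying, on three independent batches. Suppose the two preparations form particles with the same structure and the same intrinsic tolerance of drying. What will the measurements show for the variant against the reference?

Salt in the citrate phase acts while the particles assemble, by screening the attraction between ionisable lipid and mRNA. Afterwards, dialysis exchanges small solutes while retaining the particles. What they experience during freezing and drying is therefore set by the final buffer and sucrose.

Leftover NaCl could raise osmolality and concentrate as ice forms, so it is worth estimating how much remains. Two 500-volume changes give up to 250,000-fold dilution, taking 50 mM to roughly 0.2 µM at equilibrium. Even if exchange were a thousand times poorer, about 0.2 mM would remain, which is negligible beside 20 mM Tris and roughly 300 mM sucrose. Both preparations enter the dryer at effectively the same pH, osmolality and particle concentration.

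Given the same structure and drying tolerance, the variant will match the reference in size, encapsulation and HeLa expression, both before and after drying, within batch and assay variation. Drying may increase size somewhat and reduce encapsulation or expression, but it will do so equally in both.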